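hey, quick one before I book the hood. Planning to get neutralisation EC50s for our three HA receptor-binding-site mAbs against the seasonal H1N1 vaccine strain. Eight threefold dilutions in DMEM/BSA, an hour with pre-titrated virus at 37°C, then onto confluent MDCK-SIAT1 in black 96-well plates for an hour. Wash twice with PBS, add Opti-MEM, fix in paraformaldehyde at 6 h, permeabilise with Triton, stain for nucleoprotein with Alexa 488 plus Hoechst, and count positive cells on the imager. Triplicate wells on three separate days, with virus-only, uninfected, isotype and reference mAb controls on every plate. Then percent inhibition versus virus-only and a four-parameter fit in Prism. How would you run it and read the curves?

The first consideration is whether the assay captures the step these antibodies block. Receptor-binding-site antibodies act mainly by preventing attachment, so preincubation with virus and their presence during adsorption give them the right opportunity. Washing them away could miss effects on release or spread, but those are outside an entry neutralisation measurement.

The absence of trypsin might look like an omission. However, a stock grown in eggs or with trypsin already carries cleaved HA, and only one round of infection is wanted. Six hours is normally enough for strong nucleoprotein staining, with little chance of secondary spread. BSA avoids the sialylated inhibitors found in serum, and MDCK-SIAT1 cells supply abundant α2,6-linked receptors suited to seasonal H1N1.

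Too much virus would compress apparent inhibition, because a cell infected several times still counts once. Pre-titration addresses this, provided the chosen dose lies where counts are proportional to input. Residual test antibody is unlikely to distort staining, since it is washed away and a directly labelled or species-appropriate nucleoprotein stain distinguishes infection. Triton gives access to nuclear nucleoprotein, while Hoechst reveals any cell loss that could imitate neutralisation. Egg adaptation can alter the receptor-binding site, but that limits extrapolation to circulating viruses rather than invalidating results for the vaccine stock.

Eight threefold dilutions span about 2,200-fold, which should cover both plateaus if sensibly centred. The isotype should stay near zero inhibition, and the reference antibody should give similar values across days.

None of these risks warrants a change, so go ahead as planned. Set the positivity threshold from uninfected wells, normalise to each plate's virus-only wells, fit each day against log concentration in the virus mixture, and report geometric mean EC50s. Report an unbracketed midpoint as a bound, and give maximum inhibition for any curve that plateaus early. The assay is very likely to give reliable entry neutralisation potencies against this strain.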